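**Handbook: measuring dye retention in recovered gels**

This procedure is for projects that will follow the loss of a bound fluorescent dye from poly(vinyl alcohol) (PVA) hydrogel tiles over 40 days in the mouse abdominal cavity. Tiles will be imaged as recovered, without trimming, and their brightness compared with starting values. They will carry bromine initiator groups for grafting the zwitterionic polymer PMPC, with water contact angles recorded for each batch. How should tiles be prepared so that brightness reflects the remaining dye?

1. Specify a nanometre coating, because scar over a tile scatters light and can masquerade as dye loss. On PVA at this site, nanometre PMPC prevents encapsulation at 40 days while scarcely changing wetting. Micrometre PMPC wets perfectly but gives capsules several times thicker than bare gel does, so never select by contact angle.

2. Immerse tiles in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. The bromoisobutyrate is a free initiator that keeps chains short.

3. Bubble with argon for at least 30 minutes to remove oxygen, irradiate at 365 nm for 20 hours, and wash thoroughly. Take starting brightness afterwards, since ultraviolet light can bleach dyes.

4. Verify surface phosphorus, because droplets will not reveal this coating.

5. Implant coated, bare and initiator-only tiles for about 40 days, since your dye could itself alter the tissue response. Measure capsule frequency and thickness.

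6. Adopt the coating if it beats bare gel, and calculate retention as final divided by starting brightness from capsule-free tiles.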